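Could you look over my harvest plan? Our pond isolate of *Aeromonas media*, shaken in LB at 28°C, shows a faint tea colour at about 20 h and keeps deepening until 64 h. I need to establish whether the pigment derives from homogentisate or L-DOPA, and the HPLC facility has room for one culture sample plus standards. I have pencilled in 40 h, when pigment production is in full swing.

Your 40 h harvest falls 20 h after the first tint, and by then free homogentisate may be nearly gone. Colour lags behind this precursor, probably because its oxidation products go on polymerizing. Spend your one sample on the moment the tea colour appears, around 20 h, going by the flask itself. Even half a day earlier or later could lose most of the signal. Clear, acidify and freeze the supernatant immediately. This timing comes mainly from one strain, so if the result is negative, sample closely around the onset before excluding homogentisate.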